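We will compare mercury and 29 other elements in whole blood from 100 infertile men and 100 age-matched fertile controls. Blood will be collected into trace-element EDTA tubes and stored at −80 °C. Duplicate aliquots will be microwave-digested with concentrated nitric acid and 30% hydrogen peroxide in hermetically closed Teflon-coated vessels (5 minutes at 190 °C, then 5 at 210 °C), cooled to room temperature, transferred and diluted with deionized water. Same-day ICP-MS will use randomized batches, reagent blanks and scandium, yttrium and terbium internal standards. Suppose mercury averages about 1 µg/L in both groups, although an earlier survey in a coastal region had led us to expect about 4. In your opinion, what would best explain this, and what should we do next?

I start with what the instrument counts, which is mercury reaching the plasma, whatever its original form. Could three quarters have disappeared beforehand? Mercury can volatilize or stick to surfaces, and neither blanks nor scandium, yttrium and terbium would reveal that. But these vessels are sealed and cooled before opening, nitric acid and peroxide keep mercury as dissolved Hg(II), and fluoropolymer retains little in strong acid. With same-day measurement, I would expect small losses, far short of 75%.

I also wonder about calibration, since mercury ionizes less readily than those internal standards and lingers in tubing. A fourfold error would need badly mismatched or degraded standards, however, and degraded standards would make my samples read high.

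If these men simply had less exposure, I would see just this result. Blood mercury largely tracks fish intake, and about 1 µg/L is ordinary for people eating modest amounts, while 4 is plausible on a coast.

I therefore think the values are probably real and the survey describes a different diet. I would compare seafood intake, residence and sampling years, confirm recovery with a certified whole-blood material taken through the digestion, and then report similar, low mercury in both groups.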